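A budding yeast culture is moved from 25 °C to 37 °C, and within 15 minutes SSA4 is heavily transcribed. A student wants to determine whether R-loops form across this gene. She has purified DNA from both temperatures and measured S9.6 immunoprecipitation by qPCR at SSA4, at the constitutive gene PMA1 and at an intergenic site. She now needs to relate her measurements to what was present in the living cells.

Let H be the amount of hybrid at a locus in vivo, and s the fraction surviving extraction and digestion. With capture efficiency k and background b, the S9.6 signal is roughly k × s × H + b.

Enrichment at PMA1 establishes that capture works, but says nothing about s at SSA4. If s is near zero there, even a large rise in H leaves the signal at b. Such instability probably explains why induced hybrids can be missed, although their lifetimes are not established.

To remove the dependence on s, record the hybrids before extraction. This leads to R-ChIP. Express FLAG-tagged RNase H1, heat-shock, and fix with 1% formaldehyde for 10 minutes at 37 °C before pelleting. Quench, lyse, sonicate, immunoprecipitate FLAG and reverse the crosslinks.

Each PCR cycle doubles the product, so a 2% input gives percent input ≈ 2 × 2^(Ct_input − Ct_IP). Background grows with transcription, so SSA4 must exceed heated empty-vector cells as well as unheated and intergenic values. Do not divide by PMA1, which heat can repress.

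The result measures enzyme occupancy, and its advantage at SSA4 is unproven. Check whether an associated phenotype increases in a THO mutant and decreases with RNase H1 overexpression.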